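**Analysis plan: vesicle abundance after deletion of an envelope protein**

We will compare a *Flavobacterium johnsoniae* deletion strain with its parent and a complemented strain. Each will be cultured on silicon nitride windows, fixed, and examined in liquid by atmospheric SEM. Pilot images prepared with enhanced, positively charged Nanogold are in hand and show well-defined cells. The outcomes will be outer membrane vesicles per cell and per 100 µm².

These images arise from electrons scattered back by deposited metal. Surface gold probably supplies too little to reveal vesicles reliably, which could mask strain differences. We will therefore score only dishes counterstained after enhancement. Working in a hood and washing between reagents, we will apply 2% osmium tetroxide with 1.5% ferricyanide (20 minutes), 1% thiocarbohydrazide (20 minutes), 2% osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). Because detection efficiency is unknown, low counts will be accepted only if purified vesicles stained alongside are visible.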